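How can a drug leave solution almost unnoticed? I have been reading about lipid formulations whose aqueous drug concentration collapses minutes into simulated digestion and then climbs back, possibly because the medium is only briefly overloaded. The general point is that an endpoint reports the disturbance minus whatever recovery has occurred.

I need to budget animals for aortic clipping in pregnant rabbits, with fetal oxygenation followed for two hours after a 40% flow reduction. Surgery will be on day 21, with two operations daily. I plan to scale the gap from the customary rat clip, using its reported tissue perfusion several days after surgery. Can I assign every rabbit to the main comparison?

My budget assumes that a late figure describes an early state, though any rebound would make it too mild. The clip stands in for the start of digestion, and the rat perfusion figure for the final sample, probably softened by compensation. I might spend every rabbit studying near-occlusion.

In rats, the customary 0.23 mm gap cuts distal aortic flow by about 85% on placement, and a 35–40% cut calls for about 0.43 mm. For rabbits I have only a suspicion, so I will reserve pilot animals. With a probe below the clip site, I will record ten minutes of baseline and five of clipped flow, narrowing from a wide gap until the fall is 40%.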